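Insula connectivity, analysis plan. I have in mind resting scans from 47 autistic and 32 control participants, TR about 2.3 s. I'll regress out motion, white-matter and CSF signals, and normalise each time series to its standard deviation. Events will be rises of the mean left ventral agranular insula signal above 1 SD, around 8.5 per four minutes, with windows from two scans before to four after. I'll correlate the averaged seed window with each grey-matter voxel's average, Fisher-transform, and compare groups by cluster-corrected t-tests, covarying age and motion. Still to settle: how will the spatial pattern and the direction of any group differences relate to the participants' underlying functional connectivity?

This measure responds to how closely a voxel's average waveform follows the insula's during large BOLD rises. An unconnected voxel would give correlations scattered around zero, widely so with only seven points, but selecting events from the seed alone creates no systematic coupling.

Discarding the remaining scans could hide connectivity expressed only during quiet periods. However, 8.5 seven-scan windows cover up to about 60 of the 104 scans in four minutes, and large excursions contribute disproportionately to covariance. Reversing a group difference would require substantial, opposing coupling in the remainder, which is unlikely.

Motion or breathing could also produce shared rises, and fewer events in one group would give noisier averages and weaker correlations. Nuisance regression and the motion covariate reduce the former, while the normalised threshold should keep event rates similar. Comparing event counts and event-locked motion would reveal an important imbalance.

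The maps should therefore broadly reproduce ordinary seed connectivity, probably including the opposite insula, anterior cingulate, orbitofrontal cortex and amygdala. Group differences should generally keep their location and sign, with weaker underlying coupling in autism appearing as lower event correlations and stronger coupling as higher ones. Magnitudes and cluster boundaries will differ from whole-series results, and the Fisher values should be treated as relative scores.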